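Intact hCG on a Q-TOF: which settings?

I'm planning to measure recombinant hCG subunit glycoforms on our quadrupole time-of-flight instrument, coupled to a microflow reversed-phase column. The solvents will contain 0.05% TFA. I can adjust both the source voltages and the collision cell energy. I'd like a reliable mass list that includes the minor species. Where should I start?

Protein ions sprayed from TFA can carry the acid with them, so one glycoform appears at its parent m/z and again n × 113.993/z higher, with n from one to three and z the charge. Those adducts weaken the parent and clutter your list.

On an Exactive Plus Orbitrap, sending everything through the collision cell at minimum energy, called All Ion Fragmentation, reduces the adduct-to-parent ratio about tenfold for abundant alpha glycoforms. Halving TFA leaves the adducts, and in-source dissociation can too, though that failure is documented for only one setup. Neither the gain nor the energy setting is established for a Q-TOF.

So test your equivalent, which is gentle collision-cell activation without precursor selection. Compare it with in-source dissociation and with no added activation, using the same sample, column and spray conditions. Track parent intensity and adduct ratio across intense, moderate and faint glycoforms, and watch for a drift towards fewer sialic acids.

If the plain run is clean and strong enough, keep it. Otherwise take the best mode without that drift. If adducts still interfere and you can give up some separation, keep cell activation and test 0.05% difluoroacetic acid in place of all the TFA.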